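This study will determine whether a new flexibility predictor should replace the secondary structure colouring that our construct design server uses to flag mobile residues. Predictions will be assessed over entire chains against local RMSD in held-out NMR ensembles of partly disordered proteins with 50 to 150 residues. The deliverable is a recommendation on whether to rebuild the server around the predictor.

The primary endpoint will be the gain over a PSIPRED baseline (coil = 3, strand = 2, helix = 1). Positive correlation is insufficient, as several established disorder and B-factor predictors achieve it without significantly exceeding this baseline.

Spearman correlations will be paired within proteins, and we will report the median difference, confidence interval and Wilcoxon signed-rank test. Controls for predicted disorder and terminal distance will accompany the baseline, their relative merits being untested. A median correlation of approximately 0.7 will serve as the upper reference. Rebuilding will proceed only on a clear gain.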